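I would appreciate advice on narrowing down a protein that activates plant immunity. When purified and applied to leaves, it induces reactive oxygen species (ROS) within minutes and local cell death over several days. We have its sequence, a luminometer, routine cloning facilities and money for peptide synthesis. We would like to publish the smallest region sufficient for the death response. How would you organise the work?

Use two kinds of reagent: synthetic peptides for ROS and carrier fusions for death. Infiltrating the peptides alone is tempting, but a segment that kills as a fusion may give only ROS when free. You could overestimate the length required or assign the responses to different epitopes.

1. Screen overlapping 30-mers on leaf discs with luminol at 1 µM, taking negatives up to 10 µM. Shorten the region common to the positives and compare half-maximal concentrations.

2. Clone this core, the core with four native neighbours per side, and successive truncations behind an N-terminal His tag and maltose-binding protein (MBP). Produce them in E. coli and purify by nickel affinity. Do not cleave them.

3. Establish the full-length dose response between roughly 1 nM and 1.5 µM. Choose a common molar dose far above its midpoint. For a potent elicitor, 1 µM is reasonable.

4. Give each leaf a full-length fusion patch and a patch of MBP prepared the same way. Also compare free and fused cores with exactly matching residues. Record death from day two through day five in three independent experiments.

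5. Count a segment as inactive at this dose only when its fusion consistently matches MBP while a longer one kills. Verify it by mass spectrometry, because losing a short insert hardly shifts the band on a gel.

6. Replace residues individually with alanine in fusions for death and peptides for ROS. Overlapping requirements favour one epitope. Check that disabling changes eliminate both responses in the full-length protein.

Publish each minimum with its assay, format and concentration, and do not claim carrier-free activity from a fusion. Support for this approach comes from a single protein family, and the cause is unknown. If your free core kills dependably in step 4, you can continue with peptides.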